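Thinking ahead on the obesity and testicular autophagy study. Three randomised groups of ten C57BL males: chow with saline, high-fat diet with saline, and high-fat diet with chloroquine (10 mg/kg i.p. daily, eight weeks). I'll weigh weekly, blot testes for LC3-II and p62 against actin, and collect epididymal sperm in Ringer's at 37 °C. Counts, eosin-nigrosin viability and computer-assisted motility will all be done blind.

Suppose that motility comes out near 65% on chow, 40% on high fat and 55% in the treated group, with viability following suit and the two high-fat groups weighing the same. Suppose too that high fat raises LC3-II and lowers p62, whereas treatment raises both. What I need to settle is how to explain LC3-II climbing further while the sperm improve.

Let's start with what the LC3-II band measures: the amount sitting on autophagic membranes at harvest. It rises when we make autophagosomes faster, and also when we clear them more slowly. Chloroquine impairs lysosomal clearance, so p62, which is consumed by the pathway, helps us tell these apart. High fat gives more LC3-II with less p62, consistent with increased turnover. Treatment raises both, as expected for a late block. If chloroquine weren't reaching the testis, we'd expect both bands to stay at their high-fat levels.

Could something else give that pattern? Altered p62 transcription or a changed mix of testicular cells could move the bands, and actin wouldn't correct for either. But they would have to mimic the very signature expected of this drug, so blocked degradation is much the simpler reading.

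Could the sperm improve for another reason? Equal weights exclude weight loss, but chloroquine also affects inflammation and glucose handling. Over eight weeks those effects could plausibly contribute, which limits our causal claim without changing how we read the blot.

So there is no contradiction. LC3-II climbs further because it is being degraded more slowly, and autophagic flux falls even as the band grows. We can say that high fat appears to increase testicular autophagy, and that chloroquine inhibits its completion while recovering about 60% of the lost motility. That supports excessive autophagy contributing to the sperm damage, although establishing it would take an independent, preferably testis-specific, way of inhibiting the pathway.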